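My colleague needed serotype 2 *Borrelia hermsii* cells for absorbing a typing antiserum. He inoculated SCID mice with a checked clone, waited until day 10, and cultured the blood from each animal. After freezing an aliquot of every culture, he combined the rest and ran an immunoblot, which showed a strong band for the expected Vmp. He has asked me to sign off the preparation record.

Using SCID mice and confirming the pool by blot is the customary approach, but it shows only that the founder is present. Spontaneous gene conversion keeps producing other serotypes in these animals while the founder persists. Most cultures taken on day 10 should be presumed mixed, and they could still give that strong band. Variants in his pool might absorb antibodies that he meant to retain, although the size of any such effect is unknown.

I would hold the record until he has typed the frozen aliquots individually. He should amplify the vmp expression locus and compare intact and digested products with those from the original clone. If digestion is complete, fragments adding up to more than the amplicon suggest a mixture. Superimposed sequencing peaks do too.

If the pool is unsuitable, the main remedy is an earlier bleed followed by minimal time in culture. Day 3 is worth trying, but he should verify it with serial samples, because the little evidence behind it comes from immunocompetent mice.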